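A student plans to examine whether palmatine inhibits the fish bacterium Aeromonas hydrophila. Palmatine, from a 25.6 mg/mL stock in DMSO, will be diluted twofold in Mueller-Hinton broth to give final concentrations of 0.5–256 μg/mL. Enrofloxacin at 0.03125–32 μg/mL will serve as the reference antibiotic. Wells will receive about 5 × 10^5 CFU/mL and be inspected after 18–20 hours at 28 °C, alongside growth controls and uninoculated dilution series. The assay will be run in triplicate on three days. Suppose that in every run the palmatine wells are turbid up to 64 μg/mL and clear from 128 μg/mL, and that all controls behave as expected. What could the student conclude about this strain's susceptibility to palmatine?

The palmatine stock is made in DMSO, so the solvent rises in step with the drug, and enough DMSO will inhibit bacteria on its own. What matters is how much reaches the wells at the endpoint. Going from 25.6 mg/mL to 128 μg/mL is a 200-fold dilution, which leaves 0.5% DMSO in the first clear well, and even the top concentration contains only 1%. Preventing visible growth of a bacterium such as Aeromonas generally takes several percent or more, and up to 1% is routinely accepted in broth microdilution. A slight change in growth rate would not turn a well from turbid to clear after 18–20 hours, so the solvent does not explain this result.

The student can conclude that palmatine inhibits this strain, with a minimum inhibitory concentration (MIC) of 128 μg/mL in Mueller-Hinton broth at 28 °C. Because the dilutions are twofold, the actual threshold lies above 64 and at or below 128 μg/mL. The growth controls show that the inoculum was viable, the uninoculated series shows that the turbidity came from the added bacteria, and agreement among triplicates on three days shows that the endpoint is reproducible.

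This is weak activity by the standards of antibiotics. Enrofloxacin typically inhibits susceptible Aeromonas at well below 1 μg/mL, and the value measured alongside palmatine will give the direct comparison for this strain. Palmatine has no established clinical breakpoints, so the result should be reported as an MIC without a formal label of susceptible or resistant. In short, palmatine reproducibly prevents visible growth of this strain in vitro, at the fairly high concentration of 128 μg/mL.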